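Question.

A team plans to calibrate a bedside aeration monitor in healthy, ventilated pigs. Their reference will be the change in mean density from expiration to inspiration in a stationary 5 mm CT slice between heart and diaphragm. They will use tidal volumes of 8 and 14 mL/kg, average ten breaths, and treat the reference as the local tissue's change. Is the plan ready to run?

Model answer. The two readings being subtracted need not describe the same material. When sampling moves across an uneven background, differences between places get added to differences over time. Ships surveying plankton can record cooling in a warming ocean region, probably because their routes drift into colder water.

In this plan the instrument is still and the lung travels. Inspiration draws more cranial tissue into the slice, and the direction of the error depends on its density. That has to be known from measurement: in pigs, density at this level can climb about 3 HU/mm towards the hila. The incoming tissue offsets some of the fall, so the reference would be conservative and an accurate monitor could appear to overread. Averaging breaths cannot remove this bias.

The plan therefore needs additions, particularly as other laboratories report mixed results. The team should record three adjacent slices simultaneously during ventilation, exclude large vessels and bronchi, and fit inspiratory density against position. They should register paired volume scans to find the caudal displacement at each tidal volume. Subtracting gradient times displacement from the observed change, taken as inspiration minus expiration, estimates the tissue's change. That estimate should be checked against tracked tissue before it serves as a reference.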